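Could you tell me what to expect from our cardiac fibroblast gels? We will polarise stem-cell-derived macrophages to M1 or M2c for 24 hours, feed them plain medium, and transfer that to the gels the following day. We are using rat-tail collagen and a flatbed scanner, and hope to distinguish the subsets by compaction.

Your collection begins well after the stimulus, and short-lived responses can finish during such a wait. Fly guts with the trafficking protein dynamin blocked fill with fat within hours, yet show little a day later.

Your subsets may likewise look misleadingly similar. With THP-1 macrophages, refeeding at 24 hours throws out the early M1 cytokines, including TNF-α and IL-1β, and can abolish the compaction difference.

To find out whether your cells behave that way, assay the medium from both days. If the distinguishing factors belong to the first, mix recombinant versions at those concentrations, without the polarising agents, which have effects of their own. Use these mixtures for your comparison, provided that restoring the agents recreates the first-day medium's effect on the gels.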